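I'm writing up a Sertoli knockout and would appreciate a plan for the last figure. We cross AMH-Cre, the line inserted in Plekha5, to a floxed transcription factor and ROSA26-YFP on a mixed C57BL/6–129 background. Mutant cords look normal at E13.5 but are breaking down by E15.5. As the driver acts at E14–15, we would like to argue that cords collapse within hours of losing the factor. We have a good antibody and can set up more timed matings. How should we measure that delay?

The delay starts at protein loss, which you have not yet dated. Published deletion dates are upper bounds that depend on the stages examined and the assay. This line can label essentially all Sertoli cells by E12.5, with protein gone about a day later, so your "hours" could be two days.

1. Collect E11.5, E12.5 and E13.5, plus E14.5 to confirm loss or catch a stable protein. Sex E11.5 embryos by PCR, since cords have not formed. If litters are scarce, stain E12.5 first, go earlier if labeling is complete, and extend the protein staining later only while protein persists.
2. Include embryos with Cre and reporter but wild-type target alleles, to see labeling without knockout effects.
3. Costain YFP, your factor and GATA4 or WT1. Both markers also label other somatic cells, so use position within cords too. AMH and SOX9 may fade in mutants. Exclude the PAX8-positive rete testis, where the driver is inactive.
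4. For each embryo, divide YFP-positive Sertoli cells by all Sertoli cells. Then divide protein-negative, YFP-positive cells by all YFP-positive cells. Neighboring cells that express the factor provide a staining control.
5. Confirm target excision by PCR on sorted fetal YFP-positive cells. Labeled cells can retain protein made before excision. Avoid relying on newborn tissue, because deleted cells may have died.
6. Report recombination and protein loss as separate intervals. If your earliest stage is fully labeled, write "by that stage."
7. Score cord integrity in the same series and at E15.5. The shortest possible delay runs from the end of the protein-loss interval to the start of the collapse interval, or is zero if they overlap. The longest runs between their outer limits.

The evidence for early activity is thin, other labs' results are mixed, and E11.5 is not a proven negative. The lag also depends on the allele and protein, so let your own series set the dates.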